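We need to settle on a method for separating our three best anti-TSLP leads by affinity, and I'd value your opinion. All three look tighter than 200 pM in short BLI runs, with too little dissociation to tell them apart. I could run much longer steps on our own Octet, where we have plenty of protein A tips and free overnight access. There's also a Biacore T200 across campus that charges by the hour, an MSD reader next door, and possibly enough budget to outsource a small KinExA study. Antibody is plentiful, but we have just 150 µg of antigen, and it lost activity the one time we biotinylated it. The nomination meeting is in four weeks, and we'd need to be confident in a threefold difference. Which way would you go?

I'd use solution equilibrium titration on the MSD. It needs little antigen and avoids measuring very slow dissociation, where drift makes overnight Octet runs unreliable. Some antibodies also leave protein A faster once they bind antigen, which a loaded tip in buffer can't correct for, so long runs would need checking against covalently coupled antibody.

1. Hold unlabeled TSLP at about 5 to 10 pM, or lower if signal allows, and titrate each antibody twofold from 2 nM to below 1 pM. Include antibody-free and antigen-free wells.
2. Incubate in buffer with BSA and Tween, comparing 24 and 72 hours to confirm equilibrium.
3. Capture free TSLP for about 15 minutes on plates coated with the same lead, keeping this brief to preserve equilibrium. Detect with a noncompeting SULFO-TAG anti-TSLP antibody.
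4. Run all three leads together on three separate days, fitting a model that accounts for depletion. Look for consistent ranking and KD ratios whose confidence intervals exclude one.

Order the detection antibody and reserve a KinExA slot now, setting aside 50 µg of antigen. Switch to KinExA if the assay isn't working by day ten, or if the KDs fall well below your lowest workable TSLP concentration.

The T200 is the better choice if the meeting needs rate constants. Use Fc capture and single-cycle kinetics with an hour's dissociation, though off-rates around 0.00001 per second or slower may still tie.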